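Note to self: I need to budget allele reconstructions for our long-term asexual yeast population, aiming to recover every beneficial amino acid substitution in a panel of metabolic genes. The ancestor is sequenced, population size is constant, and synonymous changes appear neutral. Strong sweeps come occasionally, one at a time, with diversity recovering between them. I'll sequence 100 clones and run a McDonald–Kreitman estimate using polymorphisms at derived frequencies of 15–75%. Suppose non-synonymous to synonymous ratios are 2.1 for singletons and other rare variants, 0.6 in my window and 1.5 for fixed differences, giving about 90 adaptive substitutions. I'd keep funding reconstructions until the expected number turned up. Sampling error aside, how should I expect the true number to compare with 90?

My estimate takes 0.6 as the ratio for non-adaptive fixations, so the adaptive fraction is one minus 0.6 divided by 1.5, or 60%. That implies 150 amino acid substitutions and 100 synonymous ones, with 60 of the former written off as passengers.

The sequenced ancestor makes mistakes about the derived allele unlikely. Constant population size removes the usual demographic worry, and synonymous changes seem a fair reference. Beneficial variants in my window would inflate 0.6 and make me underestimate, but occasional strong sweeps should cross it quickly. Since they come singly, competition between them should matter little.

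The frequency window is there to exclude deleterious variants, and the drop from 2.1 to 0.6 suggests that it does. But using it also assumes that those variants never fix. With recombination that is often reasonable. Here, each sweep lifts one entire genome to fixation, including whatever rare, mildly harmful mutations it happened to carry. Any particular rare variant is unlikely to be caught, but collectively they can make up much of an individual's mutations.

Recovery between sweeps doesn't rescue the estimate. It lets selection filter the variants reaching intermediate frequency, while restocking the rare ones for the next sweep. A strong driver can carry passengers that could never have reached my window unaided, and once they are fixed, no clean background remains to displace them.

I therefore expect the non-adaptive fixation ratio to exceed 0.6. If it were 1.0, I would have 50 adaptive substitutions, and at 1.2 only 30. Those are illustrations, and I can't simply substitute 2.1, because sweeps also capture common variants and exclude badly damaged backgrounds.

I expect the true number to be below 90, possibly far below, and I am fairly confident of the direction but not the size. I will budget against the finite list of fixed substitutions and drop the stopping rule, which could leave me chasing beneficial alleles that don't exist.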